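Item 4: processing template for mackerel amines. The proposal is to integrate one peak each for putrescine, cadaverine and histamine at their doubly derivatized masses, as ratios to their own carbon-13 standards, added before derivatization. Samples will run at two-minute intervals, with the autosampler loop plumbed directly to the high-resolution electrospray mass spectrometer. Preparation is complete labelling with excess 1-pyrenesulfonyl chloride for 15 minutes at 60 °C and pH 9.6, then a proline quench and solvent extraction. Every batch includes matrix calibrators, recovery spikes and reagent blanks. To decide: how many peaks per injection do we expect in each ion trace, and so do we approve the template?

Each amine leaves the fish extract already accompanied by its carbon-13 counterpart, so subsequent losses should affect both alike. What can it become during labelling? Putrescine and cadaverine each have two primary amines and give one doubly sulfonylated product. Histamine reacts at its side-chain amine and at an imidazole nitrogen, so two ring positional isomers of identical mass are possible. Complete labelling rules out a significant pool of singly labelled material.

The leftover reagent becomes the proline derivative or hydrolyses to pyrenesulfonic acid. Neither has a target mass. Incomplete extraction, or some loss of histamine's more labile ring label, would reduce analyte and standard together and preserve their ratio.

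Could those histamine isomers give two peaks? They would need something to separate them, and the loop feeds the spectrometer directly. With no column, everything travels in the same solvent plug. Any isomers arrive together and add into one signal, as do the corresponding forms of the standard. The three amines also arrive together, distinguished by their protonated masses near 617 for putrescine, 631 for cadaverine and 640 for histamine.

That plug carries the extracted matrix into the source too, making ion suppression likely. However, each standard experiences it at the same instant as its analyte. Sodium adducts or fragments divert signal to other masses in matching proportions, without creating another arrival time.

Could something else contribute at a target mass? High resolution removes most nominal overlaps, although it cannot distinguish a true isomer. That remains a general limit of flow injection, and it would alter the area without adding a peak. Matrix calibrators, spikes and blanks already address response, recovery and reagent background. At ordinary flow rates, two minutes also allows a small loop to clear before the next sample.

Expect one peak per injection in each analyte and internal-standard trace, all at essentially the same time. The template is approved as proposed.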